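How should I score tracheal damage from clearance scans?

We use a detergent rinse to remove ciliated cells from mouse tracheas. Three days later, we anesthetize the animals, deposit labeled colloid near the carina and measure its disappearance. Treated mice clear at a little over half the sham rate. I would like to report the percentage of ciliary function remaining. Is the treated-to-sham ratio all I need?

Best answer: Expiratory airflow carries tracer up the trachea without any coughing or working cilia. A breathing mouse stripped of ciliated cells can retain about half its clearance, and one with immotile cilia about four fifths. Your ratio is therefore compatible with no ciliary function at all. A blank subtraction won't help, since airflow matters mainly where cilia have failed.

Repeat both groups without breathing:

1. Give a ketamine/xylazine overdose, confirm death and continue straight away.
2. Hold the body level at 37°C and add alignment markers.
3. Deposit about 150 nL of colloid at the carina, and begin 15 minutes of imaging within 30 seconds.
4. Plot 100 × (1 − remaining counts/initial counts) and fit the fast opening phase, usually five minutes.
5. Report 100 × treated slope/sham slope.

Healthy cilia should keep transporting, while a fully stripped trachea should clear almost nothing. Experience differs between labs, so confirm this with live versus euthanized shams and a euthanized group known to lack ciliary transport. Intermediate values are not established as proportional to ciliary function.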